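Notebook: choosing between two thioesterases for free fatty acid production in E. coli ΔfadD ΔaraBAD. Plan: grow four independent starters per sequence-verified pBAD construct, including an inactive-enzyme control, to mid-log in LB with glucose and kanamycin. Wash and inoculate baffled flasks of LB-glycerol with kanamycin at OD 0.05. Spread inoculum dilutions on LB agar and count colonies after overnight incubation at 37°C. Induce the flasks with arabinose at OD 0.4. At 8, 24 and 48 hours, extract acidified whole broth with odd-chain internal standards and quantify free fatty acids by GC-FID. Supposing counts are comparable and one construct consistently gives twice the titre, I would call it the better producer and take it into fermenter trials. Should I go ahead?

We can follow the cells from starter to extract and see where a false twofold difference might enter. The counting plates lack kanamycin, so they report viable cells whether or not those cells carry the plasmid. That would matter if thioesterase toxicity had already favoured plasmid loss or damaged plating efficiency. Here, though, we plate uninduced, mid-log cells grown under kanamycin selection with glucose repressing pBAD. Nearly all should be healthy carriers, so plain LB gives a reasonable inoculum check.

Could induction differ unfairly? Washing removes the glucose, glycerol causes little catabolite repression, and ΔaraBAD prevents the cells from consuming arabinose. The enzymes may still differ in expression, folding or burden. Those differences would complicate a claim about catalytic activity, but they are legitimately part of which construct produces more.

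Then we come to the product. Longer fatty acids stick to cells or separate from the medium, so sampling supernatant could favour one chain-length profile. Extracting acidified whole broth addresses that, and odd-chain standards track recovery. The fadD deletion largely blocks reconsumption, while the inactive enzyme shows the background from medium and host lipids. E. coli can make some odd-chain acids, but without a substantial propionate supply they should be minor beside the added standards. Finally, sampling at 8, 24 and 48 hours lets us distinguish an early lead from a sustained one. Fermenter conditions could change the ranking, but testing performance at that scale is the purpose of the next stage.

We should go ahead as planned. With comparable inocula and a consistent twofold advantage well above the inactive control, the risk of picking the wrong construct through an assay artefact looks low. I am fairly confident in calling it the better producer under these conditions and taking it into fermenter trials.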